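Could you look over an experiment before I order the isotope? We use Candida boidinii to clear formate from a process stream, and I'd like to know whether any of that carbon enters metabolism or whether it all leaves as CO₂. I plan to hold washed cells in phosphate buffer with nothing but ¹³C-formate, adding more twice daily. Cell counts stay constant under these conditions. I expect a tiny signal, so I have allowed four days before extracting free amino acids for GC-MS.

Bring your main extraction forward to about 24 hours. Oxidising formate gives just one NADH, and assimilating it costs ATP and reducing power. Your cells will probably starve even with regular additions, letting unlabelled carbon from their own biomass displace the label. Day four could wrongly suggest that everything becomes CO₂.

1. Measure formate before and after each addition. Divide the amount lost between feeds by elapsed time and cell density, and extract early if that rate plunges.
2. Add a 2-hour sample for entry points and a 72-hour sample for decline. The one-day guide rests on limited evidence from another yeast, so you need this check.
3. Run unlabelled-formate controls alongside. Quench in 60% methanol at about −27 °C, filter quickly and extract in hot 75% ethanol.
4. Correct for natural isotopes other than the metabolite's own carbons, then calculate the drop in M+0 fraction against controls. Keep fragments whose controls match theory within 5%, and accept drops exceeding both that error and replicate scatter.
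5. Start with serine and methionine fragments lacking the carboxyl carbon, since carboxyl-only label can be refixed CO₂.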